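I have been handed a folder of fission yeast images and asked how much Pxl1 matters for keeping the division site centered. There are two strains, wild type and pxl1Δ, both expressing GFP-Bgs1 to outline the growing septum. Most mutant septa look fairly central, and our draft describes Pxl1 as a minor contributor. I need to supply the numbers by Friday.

I cannot support "minor" from these strains. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ. Sharing the tag does not cancel this, because wild-type septa are already centered and only the mutant has room to improve.

I need wild type and pxl1Δ with untagged Bgs1, otherwise identical, grown beside the tagged pair. I will stain all four with Calcofluor White and measure cell length L and septum distance d from the nearest tip. Percent offset is 100 × (L/2 − d)/L. I should expect roughly a third of untagged mutant septa to exceed 10%. I will also count singly septated and multiseptated cells separately.

The untagged pair supplies the main effect. Subtracting its mutant-minus-control difference from the tagged difference gives the bias, with a confidence interval across replicates. A negative value indicates suppression. The evidence rests on one construct, so ours needs this check.

If the strains are unavailable by Friday, I will write, "Pxl1 contributes to septum positioning, and the effect measured in the GFP-Bgs1 background is probably an underestimate."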